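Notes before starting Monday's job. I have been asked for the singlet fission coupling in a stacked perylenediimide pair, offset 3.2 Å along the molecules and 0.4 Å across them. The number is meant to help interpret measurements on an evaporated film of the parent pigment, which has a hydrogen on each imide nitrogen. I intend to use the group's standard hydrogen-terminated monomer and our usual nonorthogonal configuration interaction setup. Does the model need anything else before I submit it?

Those offsets make me pause. In computed dimers of phenylethyl perylenediimide at that geometry, cutting the chains back to hydrogen or methyl takes about 40% off the coupling between the excited singlet and the triplet pair. The excitation energies hardly move, so they give no warning. If that were my compound, I would keep at least an ethyl group on each nitrogen.

But what would I actually be cutting off? The film is made of the parent pigment, and the hydrogens on my model's nitrogens are there in the real molecule too. The phenylethyl effect probably comes from chain hydrogens touching the neighbour's π core, though my decision doesn't rest on that explanation. Whatever the mechanism, the error requires a chain that exists in the material and is missing from the model. I have no such chain. Adding ethyl groups would only give me the coupling for a different dye.

I will build the pair from the standard monomer at the requested offsets and submit it as planned.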